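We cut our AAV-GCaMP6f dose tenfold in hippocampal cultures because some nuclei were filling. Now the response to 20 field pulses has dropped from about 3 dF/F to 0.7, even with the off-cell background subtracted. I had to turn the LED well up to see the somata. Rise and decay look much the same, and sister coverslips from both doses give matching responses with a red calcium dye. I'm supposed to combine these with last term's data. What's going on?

Your F0 is probably now mostly cellular autofluorescence, which off-cell subtraction leaves behind. With much less GCaMP, that fixed contribution shrinks dF/F, while the matching dye responses and kinetics suggest calcium is unchanged.

To check, image untransduced sister neurons at the new LED setting. They should be roughly three quarters as bright as your resting somata if this explains the whole drop. Subtracting their mean from F0 should move you toward 3, though noisily.

Don't pool raw dF/F across doses. Normalize to each batch's own controls, include batch in the model, and exclude last term's cells with filled nuclei.

Next time, try a threefold dilution or shorter expression at the old dose. Finish with 5 µM ionomycin and report (F-F0)/(Fmax-F0), which cancels both expression and autofluorescence.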